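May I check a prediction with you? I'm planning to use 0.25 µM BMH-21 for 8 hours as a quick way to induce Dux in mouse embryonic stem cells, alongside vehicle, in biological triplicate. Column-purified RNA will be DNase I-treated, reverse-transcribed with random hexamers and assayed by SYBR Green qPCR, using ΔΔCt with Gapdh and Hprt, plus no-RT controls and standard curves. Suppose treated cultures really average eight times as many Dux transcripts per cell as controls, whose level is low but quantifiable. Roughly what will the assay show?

The ΔΔCt method measures Dux relative to the reference transcripts, so it tracks copies per cell as long as Gapdh and Hprt per cell stay roughly steady. Differences in RNA input and overall reverse-transcription yield affect target and references together and cancel.

The thing I'd think through is that BMH-21 inhibits RNA polymerase I, and most of your total RNA is ribosomal. Could that distort the comparison? Mature rRNA turns over slowly, so eight hours mostly costs the cells the new ribosomes they would have added. Even in fast-growing stem cells, I'd roughly estimate a shortfall of a few tens of percent at most. Loading equal RNA masses would then put slightly more cell equivalents into the treated reactions, but that lifts Dux, Gapdh and Hprt alike and drops out. Both references are fairly stable polymerase II transcripts, and I wouldn't expect this short, low-dose treatment to shift them enough to disguise an eightfold change.

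Dux also sits in a tandem repeat, and its amplicon generally can't be distinguished from genomic DNA, so carryover could raise the low baseline and compress the ratio. But you have DNase treatment, no-RT wells to reveal any residue, and a control level that is quantifiable. A no-RT signal five or more cycles later contributes only about 3% or less.

So you should see roughly eightfold induction. With efficiencies near 100%, Dux will cross threshold about three cycles earlier in treated samples after normalization, giving a ΔΔCt near −3, while the references move little. Individual replicates might plausibly fall between about sixfold and elevenfold, since low-copy controls are the noisiest measurement. That will be the culture average, whether it comes from a few strongly expressing cells or a broader rise. Your prediction is sound, and I'd run it as planned.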